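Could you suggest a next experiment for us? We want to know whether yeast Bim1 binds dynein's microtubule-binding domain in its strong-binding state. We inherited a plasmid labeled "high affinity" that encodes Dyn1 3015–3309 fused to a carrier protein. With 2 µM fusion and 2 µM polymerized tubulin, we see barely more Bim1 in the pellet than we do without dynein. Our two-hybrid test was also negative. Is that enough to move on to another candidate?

Keep Bim1 for now, because you have not tested the strong state. Despite its label, 3015–3309 behaves as the weak 89:82 stalk register in a seryl-tRNA synthetase (SRS) fusion. It can recruit less partner even at equal occupancy and can fail in two-hybrid tests.

First, rebuild it. Join Dyn1 3097–3220 directly between 23 residues of SRS's outgoing helix and 29 of its return helix, without flexible linkers, in the established mouse SRS fusion vector. Express at 16 °C and purify at pH 8.0. If Bim1 might contact the stalk, use 3019–3309 with a K3077C/A3250C disulfide and avoid reducing agents.

Next, titrate excess polymerized tubulin, T, and fit fraction bound = Bmax × T/(Kd + T). The graft's Kd should be near 1 µM.

Bim1 binds microtubules itself, so try removing tubulin's tails with fresh subtilisin (1–2 mg/ml, 60–75 minutes, 37 °C). If that abolishes its independent binding, titrate the fusion and plot recruited Bim1 against bound fusion, with kinesin on SRS as a control. Validate pelleting against fluorescence microscopy.

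Finally, confirm any preference using the whole motor domain, comparing no nucleotide with ATP plus vanadate.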